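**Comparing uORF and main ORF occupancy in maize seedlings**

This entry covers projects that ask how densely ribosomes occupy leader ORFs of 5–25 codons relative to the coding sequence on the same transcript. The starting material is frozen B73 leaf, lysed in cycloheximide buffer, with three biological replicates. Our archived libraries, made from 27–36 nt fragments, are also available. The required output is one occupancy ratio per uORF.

1. **Adjust RNase I so gradients keep monosome and disome peaks.** Paired ribosomes gather at many conserved uORF stops.
2. **Cut monosome RNA at about 20–38 nt.** This is the essential step. The archived window misses vacant-A-site footprints of about 21–25 nt, which occur despite cycloheximide and can be enriched near starts. It therefore probably understates short-uORF occupancy.
3. **Map both read ends at stop codons, length by length.** This identifies the two classes, which should have matching 5′ ends and 3′ ends about 8–12 nt apart.
4. **Test short reads for periodicity and, after normalizing each class separately, for enrichment at starts, early codons and stops.** The pattern is inconsistent between labs, and stop and leader enrichment have only one lab's support.
5. **Tabulate short, long and pooled reads per codon for each ORF.** Dividing the pooled ratio by the long-only ratio gives our bias, which may be small.
6. **Process 50–75 nt disome fragments separately.** Monosome counts omit these ribosomes.
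7. **Mark archived ratios with their window and as probably low.** No general correction factor exists.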